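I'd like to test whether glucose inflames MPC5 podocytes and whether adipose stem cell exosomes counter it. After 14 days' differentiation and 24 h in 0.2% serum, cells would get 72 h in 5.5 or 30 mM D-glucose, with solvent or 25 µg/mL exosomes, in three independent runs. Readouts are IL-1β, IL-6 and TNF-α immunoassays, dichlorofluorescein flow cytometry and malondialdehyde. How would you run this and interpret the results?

Raising glucose from 5.5 to 30 mM also adds about 24.5 mOsm/kg, roughly 8% of the medium's osmolarity. Hypertonicity can induce cytokines and oxidative stress, but strong responses generally need considerably larger increases, and cells adjust to a shift this small over 72 h. To change the interpretation, osmolarity would have to reproduce much of the glucose response. A minor contribution is more likely, and an arm with 5.5 mM glucose plus 24.5 mM mannitol measures it cheaply.

The exosomes could also bring cytokines into the assay, particularly IL-6 carried over from stem cell medium. This would tend to hide protection, and should be small with a washed preparation. Assaying exosomes in cell-free medium will show whether anything needs subtracting.

The experiment can otherwise run as proposed, with both glucose levels receiving solvent or exosomes, and the mannitol arm alongside. Differentiation should be confirmed with synaptopodin, and all arms should share the same low or exosome-depleted serum and feeding schedule. At 72 h, supernatant cytokines should be normalised to viable cell number, malondialdehyde to protein, and dichlorofluorescein measured in live single cells with identical loading times.

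The likeliest result is that high glucose raises the cytokines, dichlorofluorescein signal and malondialdehyde, while mannitol stays near the normal-glucose baseline. That would support a glucose-driven inflammatory and oxidative response, although secreted IL-1β may be near the detection limit. Any rise shared with mannitol should be assigned to osmolarity. If exosomes move the high-glucose values towards baseline without reducing viability, and have little effect at 5.5 mM, the preparation counters the glucose response. A similar proportional fall at both glucose levels would indicate general suppression. Neither pattern would identify the active cargo or show that oxidative stress causes the cytokine release.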